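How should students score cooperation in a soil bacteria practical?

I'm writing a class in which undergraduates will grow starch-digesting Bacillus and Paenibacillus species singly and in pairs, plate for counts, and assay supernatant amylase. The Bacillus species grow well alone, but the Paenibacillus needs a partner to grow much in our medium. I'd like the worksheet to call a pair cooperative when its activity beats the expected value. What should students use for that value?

Have them add the two monoculture rates, with no adjustment for abundance: expected activity = rate A + rate B. This predicts well for Bacillus pairs whose members grow independently.

Someone will suggest calculating activity per cell and multiplying by the counts in the pair. Expect several times as much error that way. Amylase activity in most of these species plateaus or barely moves as counts increase, so a per-cell figure doesn't transfer between densities. A species whose count halves can contribute about the same activity as before, and students would credit its partner with stimulating secretion. If starch breakdown products repress amylase expression, that would account for the plateau.

Handle the Paenibacillus pairs separately. When a partner rescues a poor grower, the sum comes out too low, and per-cell scaling can be hundreds of times further off. Even an excess over the sum doesn't demonstrate altered secretion, since growth has changed too.

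On your worksheet, compare Bacillus pairs with the unweighted sum. For Paenibacillus pairs, have students report directly measured activity and use their counts to show growth rescue.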